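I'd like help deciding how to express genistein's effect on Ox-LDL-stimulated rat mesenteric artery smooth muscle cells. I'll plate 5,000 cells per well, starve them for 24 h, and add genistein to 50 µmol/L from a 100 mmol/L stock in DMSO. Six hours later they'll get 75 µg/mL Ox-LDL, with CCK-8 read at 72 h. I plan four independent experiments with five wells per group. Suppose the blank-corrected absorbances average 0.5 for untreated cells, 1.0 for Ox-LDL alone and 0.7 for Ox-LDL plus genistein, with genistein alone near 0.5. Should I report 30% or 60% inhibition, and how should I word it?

The two percentages use different denominators. The total signal falls by (1.0 − 0.7)/1.0, or 30%, while the increase caused by Ox-LDL falls by (1.0 − 0.7)/(1.0 − 0.5), or 60%.

DMSO could affect growth over three days, but the 2,000-fold dilution leaves only 0.05%, which is very unlikely to cause a drop of this size. Genistein alone contains the same solvent and matches untreated cells, arguing against appreciable toxicity from either and supporting 0.5 as the shared baseline. Matching DMSO across groups remains sensible.

CCK-8 measures cellular reducing activity, so altered metabolism per cell could contribute. The unchanged baseline argues against general assay interference, although a firm claim about proliferation would need cell counts or EdU.

The appropriate figure is 60%, with its denominator stated: “Genistein (50 µmol/L) inhibited the Ox-LDL-induced increase in CCK-8 signal by 60% (absorbance 0.7 versus 1.0 with Ox-LDL alone and 0.5 in untreated cells), with little effect on its own.” The percentage should be calculated within each experiment and reported as the mean and spread of the four values.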